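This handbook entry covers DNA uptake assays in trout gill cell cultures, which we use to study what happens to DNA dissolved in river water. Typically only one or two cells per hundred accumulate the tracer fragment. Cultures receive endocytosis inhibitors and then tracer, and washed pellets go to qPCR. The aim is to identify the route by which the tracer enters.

1. Determine the accumulating fraction, f, with fluorescent tracer after protease treatment. Confirm entry confocally, because bound tracer also glows.
2. Titrate multiple inhibitors per route, including nystatin and cytochalasin D, since harmful effects vary with cell type. Distrust doses that increase positive cells or cause fluorescence in unrelated channels.
3. Include an impermeant dye with the tracer to estimate the newly permeable fraction, d. Estimate k, their tracer brightness relative to normal accumulators. Permeabilizing even 1% of cells can mask inhibition, so ordinary viability limits are too loose.
4. Keep kd/f far below the expected drop. This is the decisive requirement, because that term adds to the true treated-to-control ratio. Otherwise, change drugs or sort intact cells.
5. Use DNase, then proteinase K, then qPCR against a trout genomic reference. Digestion clears surface tracer but cannot reliably correct leakage.
6. Cross-check cell counts, since binding and entry can differ. Read large rises as probable damage, and require repeatable decreases from independent drugs before naming a route.

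These safeguards are unvalidated, so check them by comparing sorted and unsorted samples.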